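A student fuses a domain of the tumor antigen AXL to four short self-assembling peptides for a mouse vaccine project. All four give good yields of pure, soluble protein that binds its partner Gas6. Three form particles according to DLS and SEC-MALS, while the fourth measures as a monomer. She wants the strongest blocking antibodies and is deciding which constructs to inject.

Fusions that look monomeric by both methods can still be far more immunogenic than unfused antigen.

1. Should she drop the fourth? No, because she needs no defined particle, and sizing in buffer can miss a good immunogen.

2. What might reveal its advantage? Compared with unfused antigen, it may leave immobilized Gas6 slightly more slowly across repeated runs, or persist better in lymph nodes at 72 hours.

3. What settles the choice? Those hints remain unproven, so she should compare blocking titers after immunization, including unfused antigen at matched dose and adjuvant.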